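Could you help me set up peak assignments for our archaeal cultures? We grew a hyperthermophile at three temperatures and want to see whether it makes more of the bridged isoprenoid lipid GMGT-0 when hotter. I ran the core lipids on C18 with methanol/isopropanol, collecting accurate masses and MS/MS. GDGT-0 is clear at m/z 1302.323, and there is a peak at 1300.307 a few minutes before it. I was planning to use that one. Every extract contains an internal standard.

That is the right candidate to start with. Looking early on C18 causes trouble when the target is the branched lipid brGMGT-1a, which tends to emerge just behind its unbridged counterpart. Your target is isoprenoid, so elution a few minutes ahead of GDGT-0 is the normal behaviour. Go ahead with your usual MS/MS confirmation, checking that whole-chain loss is suppressed, since GDGT-1 has the same formula. Then integrate the peak, sum its adducts, divide by the internal standard area and compare the growth temperatures for equal amounts of biomass.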